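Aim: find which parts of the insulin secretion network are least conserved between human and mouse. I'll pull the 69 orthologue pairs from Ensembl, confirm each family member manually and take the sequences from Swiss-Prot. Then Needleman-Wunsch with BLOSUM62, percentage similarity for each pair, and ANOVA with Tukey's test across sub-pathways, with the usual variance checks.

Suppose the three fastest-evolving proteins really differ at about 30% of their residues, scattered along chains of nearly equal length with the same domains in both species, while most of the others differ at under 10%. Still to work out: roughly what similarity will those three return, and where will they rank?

Let's put 100 aligned residues on the board. For our three fast proteins, about 70 are identical and 30 differ. Percentage similarity usually counts the identities plus substitutions with a positive BLOSUM62 score, such as lysine for arginine or isoleucine for valine. Between mammalian orthologues, roughly a third to a half of replacements are of that kind, so we add about 10 to 15 to our 70.

Could that forgiveness hide the fast proteins? We do the same sum for a protein differing at under 10% of its residues. It starts above 90% identity, and its similarity can only be higher, typically around 94% or more. For a fast protein to reach even 90%, two thirds of its replacements would have to be conservative, which is unlikely. The gap narrows, but it stays clear.

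We might also worry about forcing an end-to-end alignment, since a missing domain or mismatched isoform would introduce long gaps and lower the percentage for reasons unrelated to substitution rate. Here the lengths are nearly equal, the domains match and the changes are scattered. At 70% identity the alignment is easy, and with the orthologues checked by hand, this is just the case that Needleman-Wunsch suits.

We should therefore expect roughly 80 to 85% similarity for those three, against the mid to high 90s for most of the others. They should rank at the bottom, most likely 67th to 69th of 69, although their order among themselves, or against any other protein of nearly the same divergence, could shift with the share of conservative changes. We can report identity alongside similarity to keep the 30% difference visible. Whether a sub-pathway stands out in Tukey's test will depend on whether those three fall in the same group.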